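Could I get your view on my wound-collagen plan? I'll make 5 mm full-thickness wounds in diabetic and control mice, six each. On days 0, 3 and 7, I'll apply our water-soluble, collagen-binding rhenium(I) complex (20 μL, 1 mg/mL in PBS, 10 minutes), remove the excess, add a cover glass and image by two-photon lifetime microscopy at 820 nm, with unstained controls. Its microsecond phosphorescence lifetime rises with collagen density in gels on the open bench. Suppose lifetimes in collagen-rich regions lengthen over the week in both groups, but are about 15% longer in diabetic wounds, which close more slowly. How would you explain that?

The obvious reading is that collagen builds up over the week and ends up denser in the diabetic wounds. That would be odd, though, since slowly healing diabetic wounds usually deposit less collagen.

What else lengthens a microsecond phosphorescence lifetime? Losing oxygen does, because oxygen quenches the triplet state. Your bench gels were equilibrated with air, at roughly 150 mmHg oxygen, whereas wound tissue under glass may be at a few tens or less. Diabetic wounds tend to be more poorly perfused, so the groups won't share the same oxygen level, and the difference pushes in exactly the direction you describe. It could plausibly supply the whole 15%. Unstained controls won't reveal it, and the rise over the week could also mix collagen changes with oxygen changes.

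I'd calibrate the gels at 37 °C across oxygen levels, measure wound oxygen independently, and assess collagen by second-harmonic imaging or histology. Lower oxygen is the likelier explanation for the diabetic difference, and these lifetimes alone cannot support a claim of denser collagen.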